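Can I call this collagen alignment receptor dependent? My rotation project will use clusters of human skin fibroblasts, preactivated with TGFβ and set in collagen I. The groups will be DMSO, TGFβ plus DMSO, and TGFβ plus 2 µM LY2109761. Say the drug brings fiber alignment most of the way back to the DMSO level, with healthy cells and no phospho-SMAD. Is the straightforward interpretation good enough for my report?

Yes. The misleading case with these clusters arises at high doses: LY2109761 loses its suppression above roughly 10 µM, and at 20 µM it induces remodeling through MEK–ERK while SMAD stays off. Alignment that persisted there would call for lower doses and inhibitor-only wells.

You are using 2 µM, the dose that suppresses remodeling in these cells, and in your scenario alignment does fall. Report that the TGFβ-induced alignment largely depends on receptor activity, and show how close it comes to the DMSO baseline.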